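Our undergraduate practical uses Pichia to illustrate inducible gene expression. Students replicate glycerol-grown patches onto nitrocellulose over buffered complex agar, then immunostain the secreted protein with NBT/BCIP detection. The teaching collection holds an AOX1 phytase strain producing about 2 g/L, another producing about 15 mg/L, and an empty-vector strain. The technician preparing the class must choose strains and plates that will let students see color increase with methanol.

1. Build the demonstration around the low producer. The high producer may look fully stained even without methanol, probably because leaving glycerol permits enough secretion to saturate detection. Smaller methanol doses cannot fix that.
2. Pour plates containing 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. Close spacing matters because a weak secretor should go from faint to clear at around 0.05–0.2%.
3. Patch all three strains on every membrane. Label the empty-vector strain as the negative control, since withholding inducer does not guarantee a blank. The high producer shows that staining worked.
4. Keep methanol-free plates in another incubator so that vapor cannot induce them.
5. Rinse away the cells, whose phosphatases also convert the substrate. Give all membranes the same development time, watching closely because color can appear within 30 seconds.
6. Rehearse before term, because these expectations rest on few observations and your strains may differ.
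7. Tell students that matching darkness does not prove matching expression. Testing that requires a Western blot of serially diluted supernatants from equally dense cultures.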